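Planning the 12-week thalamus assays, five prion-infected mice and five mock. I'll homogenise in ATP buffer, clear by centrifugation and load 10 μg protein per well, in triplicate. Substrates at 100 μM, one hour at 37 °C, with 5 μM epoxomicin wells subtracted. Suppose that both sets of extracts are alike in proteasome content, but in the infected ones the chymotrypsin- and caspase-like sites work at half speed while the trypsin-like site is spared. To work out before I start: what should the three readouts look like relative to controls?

The infected extracts should give about 50% of control chymotrypsin-like activity, about 50% of control caspase-like activity, and about 100% of control trypsin-like activity, after subtracting the epoxomicin wells.

Each peptide substrate reports mainly on one type of catalytic site: β5 for chymotrypsin-like, β1 for caspase-like and β2 for trypsin-like activity. While product accumulates linearly, the signal at one hour is proportional to the number of sites multiplied by the rate at which each works. Subtracting the inhibitor wells removes background fluorescence and cleavage by epoxomicin-insensitive proteases, leaving the proteasome-dependent signal to compare.

Could loading by total protein hide the defect? It could if infected tissue had made more proteasomes, and twice as many per microgram would exactly cancel a halving of speed. Here the two sets of extracts have the same proteasome content, so 10 μg delivers the same number to each well. The change in activity per proteasome therefore carries straight through to the readout.

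For the plot, I'll average the triplicates to give one value per mouse and express each as a percentage of the mock mean for that substrate, with five mice per group. Each substrate needs its own normalisation because their absolute cleavage rates differ. If the mocks gave 1,000 corrected fluorescence units in a given assay, the infected mice should give roughly 500 for either affected site and 1,000 for the trypsin-like site, with some scatter between animals.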